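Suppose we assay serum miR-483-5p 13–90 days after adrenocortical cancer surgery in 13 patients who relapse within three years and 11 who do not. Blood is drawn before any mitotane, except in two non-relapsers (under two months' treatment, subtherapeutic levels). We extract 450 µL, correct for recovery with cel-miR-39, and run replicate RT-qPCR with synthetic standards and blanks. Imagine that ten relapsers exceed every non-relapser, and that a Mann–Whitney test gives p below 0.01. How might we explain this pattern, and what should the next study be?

Let's start with mitotane, which might lower the marker in non-relapsers. Only two were exposed, briefly and at subtherapeutic levels. If we remove them, ten relapsers still exceed all nine untreated non-relapsers, so the drug cannot plausibly explain the separation.

Next, we ask whether serum suits the assay. RT-qPCR quantification was built on clean, plentiful RNA and assumes consistent recovery and amplification. Serum offers little RNA and variable inhibitors, but our spike-in, standards and blanks address much of that. The spike-in cannot correct for haemolysis, but miR-483-5p is not a major red-cell microRNA, and damage would have to track future relapse, which is unlikely.

Could we be seeing leftovers from the resected tumour? Circulating microRNAs generally clear within hours to a day or so, making that improbable after 13 days.

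Our likeliest explanation is that occult residual cancer keeps releasing miR-483-5p, which adrenocortical carcinomas often overexpress. The three lower relapsers may have less residual disease or low-expressing tumours. We should next run a larger, independent prospective cohort with a prespecified cutoff, a preoperative sample, a fixed postoperative draw before mitotane and serial follow-up. That would test whether the marker predicts recurrence beyond stage, resection status and Ki-67.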